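A blank with activity of its own takes that much away from every effect measured against it.

In yeast ageing experiments, D-serine is used as a blank for its mirror image, the nutrient L-serine. At high doses both prolong survival, D-serine more weakly and by an unknown route, so the difference between them undersells L-serine.

In infected mice, drugs are often delivered in DMSO and polyethylene glycol. These solvents can reduce bacterial growth and inflammation unaided. The vehicle group is then partly treated, and a useful drug looks mediocre beside it.

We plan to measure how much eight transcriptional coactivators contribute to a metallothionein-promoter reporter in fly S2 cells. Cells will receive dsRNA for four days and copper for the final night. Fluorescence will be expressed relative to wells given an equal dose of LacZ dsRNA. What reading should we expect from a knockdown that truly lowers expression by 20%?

The LacZ wells stand where D-serine and the solvent stood, having received something that is assumed to do nothing. The mechanisms differ, but the arithmetic carries over. With a neutral control, expect 0.8. If the control also costs 20%, expect 1.0, and a real coactivator will be written off. If it costs more, the coactivator will resemble a repressor.

Foreign-gene dsRNA can lower reporter expression, possibly through a single off-target gene. The evidence is limited and gives no typical size, so measure yours before interpreting a ratio near one.

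1. Add untreated wells and a second, unrelated dsRNA to each plate, with identical induction.
2. Determine each control's per-cell signal relative to untreated cells, with confidence intervals from independent experiments.
3. If both are equally reduced, suspect a general dsRNA effect and retain the dose-matched baseline.
4. If only LacZ is reduced, provisionally multiply your ratios by its fraction of the untreated signal, then repeat against a validated control.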